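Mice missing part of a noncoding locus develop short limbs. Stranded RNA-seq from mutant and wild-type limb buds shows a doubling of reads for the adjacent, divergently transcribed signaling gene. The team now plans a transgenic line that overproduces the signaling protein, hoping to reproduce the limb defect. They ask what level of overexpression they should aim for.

The usual approach is to match the twofold change, but that assumes the extra reads represent ordinary, translatable messages. Sequencing counts fragments from any RNA overlapping the gene on its strand.

Thus wild-type abundance is M, the normal message, while mutant abundance is M′ + E. The term E appears if a surviving promoter, perhaps an unannotated antisense one, loses its terminator and transcribes into the gene. The gain equals (M′ − M) + E, so doubling is possible with no additional normal message.

Because E must cross the intervening DNA, it leaves a trail. Plot both strands through both flanking genes in each genotype, looking for unbroken mutant-only coverage. In the retained window between breakpoint and gene, calculate on the gene's strand:

Density = reads / (window kilobases × millions of mapped reads).

If this density rises about as much as the gene's exonic density, E could explain the gain. Check continuity with long reads. Extended RNA may yield no protein, so if it is present, measure the protein before choosing a dose or building the line.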